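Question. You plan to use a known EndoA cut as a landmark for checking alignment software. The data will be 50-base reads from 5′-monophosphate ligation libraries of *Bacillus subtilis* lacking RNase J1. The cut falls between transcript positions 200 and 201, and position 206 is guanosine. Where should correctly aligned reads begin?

Model answer. The assay demands a feature that the newly made target lacks. Such assays see only molecules that acquire it later, just as staining for the late-arriving protein TEX14 misses many young bridges between mouse germ cells.

EndoA leaves an unligatable 5′-hydroxyl, so position 201 will be almost empty. Anyone expecting reads there could blame sound software.

Where reads do appear is a particular fact about this strain. An unidentified activity removes two nucleotides and leaves a monophosphate, so they should begin at 203. Trimming sometimes repeats, but guanosine at the sixth position after the cut is associated with a single step. Leave the software's coordinates alone, and choose an established RNase III cut as the landmark, since its end ligates directly.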